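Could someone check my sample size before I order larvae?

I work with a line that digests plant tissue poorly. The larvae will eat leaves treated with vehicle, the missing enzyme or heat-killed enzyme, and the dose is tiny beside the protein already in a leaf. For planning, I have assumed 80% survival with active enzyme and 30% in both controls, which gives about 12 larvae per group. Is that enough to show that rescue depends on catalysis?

Best answer: It is probably too few, because heat-killed enzyme may well do better than vehicle. Your larvae cannot reach much of the protein inside a leaf, so a little on the outside can be worth far more than its mass suggests.

Pilot that group if you can. Otherwise, place it midway, at 55%. For 80% power at a two-sided α of 0.05, each group needs n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², where p₁ and p₂ are the survival proportions. Separating 55% from 80% takes about 52 larvae per group. Try 45% and 65% too, since the evidence for partial rescue is narrow and its size may vary. If m larvae share a cage with within-cage correlation ρ, multiply by 1 + (m−1)ρ.

Also add an equally large group fed serum albumin at the enzyme's mass, in the same vehicle. Its advantage over vehicle estimates what protein alone provides. Once you have confirmed that heating abolishes activity, estimate catalysis from active versus heat-killed enzyme.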